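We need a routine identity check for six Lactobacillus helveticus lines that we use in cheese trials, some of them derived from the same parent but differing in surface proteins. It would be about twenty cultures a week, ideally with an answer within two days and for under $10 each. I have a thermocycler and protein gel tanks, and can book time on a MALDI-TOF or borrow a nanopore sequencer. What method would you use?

I'd use a small PCR panel, designed after sequencing all six lines once. It should give same-day answers for roughly $2 to $5 a culture. The sequencing matters because lines from one parent will usually look identical by 16S, rep-PCR or routine MALDI-TOF.

Borrow the nanopore or send the DNA out, allowing roughly $100 to $200 per genome. Look for insertions, deletions and insertion sequence sites that distinguish the lines, ideally in the genes responsible for the surface differences. L. helveticus is rich in insertion sequences, so your chances are good. Design one or two multiplex reactions with well-separated products of 150 to 800 bp, including a species-specific control. Confirm any single-base differences by Sanger sequencing, then use allele-specific PCR or a restriction digest.

For routine runs, wash a broth pellet, lyse by bead beating or heating with Chelex, and use 1 µL in a 30-cycle PCR alongside the six references and a blank. Subculture milk samples overnight in MRS first, because milk inhibits PCR. Validate the panel on blinded cultures and a few deliberate mixtures.

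While setting up, also run surface extracts on a protein gel, since sister lines may differ in expression without a convenient DNA marker. Extract washed cells with 5 M lithium chloride for 30 to 60 minutes, desalt, and run on 10% SDS-PAGE, keeping growth conditions constant. The S-layer protein gives a strong band near 45 kDa. If the patterns separate a pair that PCR cannot, use the gel routinely for that pair, which still fits your budget and two days.

Keep MALDI-TOF for identifying suspected contaminants.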